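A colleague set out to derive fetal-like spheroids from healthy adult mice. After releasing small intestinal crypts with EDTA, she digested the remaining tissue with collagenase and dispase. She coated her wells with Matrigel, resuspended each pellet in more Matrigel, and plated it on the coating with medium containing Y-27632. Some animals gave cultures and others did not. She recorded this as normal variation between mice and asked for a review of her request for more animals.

The cells need an hour to attach to set gel, in liquid medium, before any gel goes over them. Her coating did not provide this, because the cells were already suspended in Matrigel when they reached it. Embedding tends to succeed for only around a third of mice, whereas attachment first should work for nearly all. Her failures are therefore probably avoidable, and Y-27632 alone does not prevent them.

She should keep the coating, using 150–200 µL per well of a 24-well plate, but resuspend the washed pellet in EGF/Noggin/R-spondin (ENR) medium and spread 250 µL over it. After one hour at 37°C, she should gently remove the medium and loose material, then set 100–150 µL Matrigel on top. The wells get 500 µL ENR with 10 µM Y-27632 for 48 hours, followed by basal medium every other day. Clear cysts should appear in about six days.

The animal request should wait. As support for this change comes from a single laboratory, she should divide her next few digests between the two procedures and count spheroids.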